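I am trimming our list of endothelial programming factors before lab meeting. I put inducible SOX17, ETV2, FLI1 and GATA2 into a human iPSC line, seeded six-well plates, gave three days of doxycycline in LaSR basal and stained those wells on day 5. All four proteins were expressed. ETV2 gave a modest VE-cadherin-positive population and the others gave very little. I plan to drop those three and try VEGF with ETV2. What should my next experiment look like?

Keep all four until you have tested passaging and base medium, since either can overturn this ranking. Sparse replating alone can bring SOX17 from barely detectable to roughly four cells in ten. Unpassaged ETV2 cultures can approach complete conversion in plain DMEM/F12 while remaining modest in LaSR basal.

1. Induce each factor at about 10% confluence in LaSR basal, mTeSR and plain DMEM/F12. Include near-confluent wells and uninduced controls, keeping other additions identical.
2. On day 2, dissociate one set with Accutase. Replate at about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632, continuing doxycycline. Leave a matching set alone.
3. On day 5, read VE-cadherin, CD34 and CD31 individually. Compare converted cell numbers too, allowing for the share of suspension you replated.
4. Afterwards, adjust induction length and growth factors. For replated SOX17 cells lacking CD31, use 25 ng/mL FGF2 from day 2, as VEGF does little for that marker.

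Support for replating comes mostly from SOX17 in a single line, so repeat your best conditions in another before committing.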